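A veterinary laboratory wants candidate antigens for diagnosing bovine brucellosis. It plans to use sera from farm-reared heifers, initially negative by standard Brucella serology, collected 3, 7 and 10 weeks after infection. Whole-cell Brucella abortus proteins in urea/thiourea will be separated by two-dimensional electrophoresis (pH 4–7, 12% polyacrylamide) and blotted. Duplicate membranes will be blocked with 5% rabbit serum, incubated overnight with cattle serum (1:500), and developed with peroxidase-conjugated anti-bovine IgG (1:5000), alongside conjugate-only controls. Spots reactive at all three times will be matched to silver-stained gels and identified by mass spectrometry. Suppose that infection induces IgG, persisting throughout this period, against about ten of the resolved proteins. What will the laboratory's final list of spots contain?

I first ask what makes a reactive spot evidence of infection. The inference works best in clean laboratory animals with little background antibody. Farm heifers have spent months meeting gut and environmental bacteria, including Brucella relatives such as Ochrobactrum. Their IgG can recognise conserved proteins such as GroEL, DnaK and EF-Tu, all abundant in this pH range.

Does negative serology rule that out? I don't think so, because standard tests mainly detect antibodies to smooth lipopolysaccharide. Would the background be too faint to count? With concentrated protein spots and overnight serum at 1:500, I expect several to show clearly. Conjugate-only controls cannot reveal cattle antibodies, and requiring reactivity at all three times actually favours stable, pre-existing ones.

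I therefore expect the list to contain the roughly ten infection-induced antigens mixed with additional cross-reactive spots, which could equal or outnumber them. Mass spectrometry will identify both kinds as Brucella proteins without distinguishing them. I would probe matched blots with each heifer's pre-infection serum and with sera from uninfected herdmates, keeping only spots that appear or strengthen markedly after infection. I would then test those candidates against sera from cattle exposed to Yersinia enterocolitica O:9 and other cross-reacting bacteria.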